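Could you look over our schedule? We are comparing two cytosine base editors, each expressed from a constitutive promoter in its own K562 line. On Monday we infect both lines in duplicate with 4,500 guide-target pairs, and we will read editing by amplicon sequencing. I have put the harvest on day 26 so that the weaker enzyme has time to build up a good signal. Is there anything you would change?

Move the main harvests to days 10, 14 and 17. By day 26, editing may have dropped and your duplicates separated, even at high coverage. The edits persist, but cells with little editor activity may outgrow those carrying them.

Support for that timing is limited, so also collect days 3, 6, 21 and 27. For each editor, find consecutive days with near-peak editing and agreement between duplicates and neighboring days. Within each duplicate, divide summed edited reads by summed total reads over those days, per guide and position. Include later harvests only if they remain stable.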